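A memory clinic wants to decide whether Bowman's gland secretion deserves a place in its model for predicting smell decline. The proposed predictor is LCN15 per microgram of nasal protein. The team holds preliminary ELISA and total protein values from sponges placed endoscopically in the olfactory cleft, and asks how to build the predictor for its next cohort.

Begin with what a sample contains. Let a fraction f of its protein come from olfactory secretion, with LCN15-to-protein ratio G, and the remainder from respiratory mucus, with a much smaller ratio B. Saline dilutes marker and protein equally, so the measured ratio is

R = fG + (1 − f)B.

Protein yield drops out, and correct placement does not guarantee a large f. When f is small and variable, the model may fit sampling differences instead of gland biology.

Measuring B with a ten-minute nostril sponge gives the enrichment

E = R/B = 1 + f(G/B − 1).

Within a person, larger E thus indicates a more olfactory sample. Head-down lavage raises E roughly tenfold over cleft sponges, so build the predictor from lavage R, adjusting for age. Instill 1 mL of 37°C saline into one nostril of a participant kneeling forehead to floor, wait one minute, collect as they stand, and snap-freeze.

The mixing explanation is untested and the evidence slight, so first compare E for both methods in opposite nostrils.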